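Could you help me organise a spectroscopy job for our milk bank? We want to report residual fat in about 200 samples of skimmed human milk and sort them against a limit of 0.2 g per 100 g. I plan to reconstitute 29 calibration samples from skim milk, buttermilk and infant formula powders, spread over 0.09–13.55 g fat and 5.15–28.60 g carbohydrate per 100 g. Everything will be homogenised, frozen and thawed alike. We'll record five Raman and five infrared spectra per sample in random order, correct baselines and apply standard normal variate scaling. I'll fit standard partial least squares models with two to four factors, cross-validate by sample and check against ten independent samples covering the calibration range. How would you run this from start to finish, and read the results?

Let's start with what the instruments see. Fat gives an ester carbonyl band near 1745 cm⁻¹ and C–H bands near 1440 and 2850 cm⁻¹. At 0.2 g per 100 g these are weak, beside roughly 7 g of carbohydrate and strong infrared water absorption. Sugars and protein also contribute C–H signal, and after standard normal variate scaling we are largely measuring fat relative to those components.

Could the richest standards exert too much leverage? They could tilt the fit, which we can check by refitting without them, but removing a few won't supply the missing information near the limit. Our range reaches almost 70 times that limit. An illustrative error of 0.3 g would look excellent across the range, yet exceed the value we are testing. Ten validation samples spread equally widely would hide this, and repeated spectra won't average away bias.

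Now suppose we measure human milk containing no fat. It has less protein and far more oligosaccharide than bovine skim, so our powder model could return an offset of a tenth or two, positive or negative. That alone could decide the classification.

So as planned, we should expect an impressive calibration line and unreliable sorting. We should instead calibrate on skimmed human milk from many donors, with cream added back to cover roughly 0.02–0.6 g per 100 g, using reference values from a gravimetric extraction suited to low fat. We keep the matched handling and random order, compare models with and without scaling, and cross-validate by donor. We then test perhaps 30 independent samples clustered around 0.2, including nearly fat-free ones. We need little bias and a prediction error of roughly 0.02–0.03. If either instrument achieves that, we run the 200 and send results within about two errors of the limit for extraction. Otherwise, we use extraction throughout.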